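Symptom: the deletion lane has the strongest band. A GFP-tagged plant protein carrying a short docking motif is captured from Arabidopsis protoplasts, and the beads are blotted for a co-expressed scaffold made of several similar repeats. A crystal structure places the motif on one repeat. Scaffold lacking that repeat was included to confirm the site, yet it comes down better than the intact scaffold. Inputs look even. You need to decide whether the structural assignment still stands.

Likely cause: the intact scaffold may fold shut and hide several sites for the motif. Below saturation, recovery roughly follows the sum of each site's accessible fraction divided by its dissociation constant. Removing a repeat loses one site but can uncover others worth more. The wild-type lane may therefore be a masked, low baseline, and the stronger band does not refute the structure.

What to do:

1. Start by mapping the deletion onto any known autoinhibitory contacts. If it borders them, the scaffold is mostly closed and other repeats could bind, a gain is the outcome to favour. Switching to a destabilising point mutation may open the scaffold too.

2. Delete the partner's motif, or change its most buried hydrophobic residues to alanine. Test this against both scaffolds. The extra binding should disappear if it depends on the motif.

3. Run AlphaFold Multimer on the motif with each repeat separately, joining the segments of any interrupted repeat according to the structure. Favour low interchain predicted aligned error and agreement among the five top models. Distrust the ranking unless a known binder and a known non-binder separate.

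4. Pull down the partner with short fragments, which escape the folding back. Cover the original repeat, the candidates and a predicted non-binder. A positive multidomain piece identifies only a region, and a piece that dimerises may bring along native scaffold.

5. Repeat the full-length comparison in at least three experiments, dividing recovered scaffold by captured bait. Include GFP alone, and avoid fold changes if wild-type lies near it.

If the deletion keeps its binding and other repeats bind separately, report additional sites. Evidence for opening as the cause of such gains is thin, and competition from native scaffold may also depress the baseline. Before claiming opening, test an independent activating mutation with and without the deletion.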